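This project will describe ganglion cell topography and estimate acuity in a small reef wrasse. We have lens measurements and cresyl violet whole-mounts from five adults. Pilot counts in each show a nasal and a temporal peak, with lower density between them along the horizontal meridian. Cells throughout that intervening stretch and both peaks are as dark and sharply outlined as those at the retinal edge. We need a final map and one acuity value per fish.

A broken band of high density is suspect when leftover vitreous has weakened staining along the meridian, because missed cells can split a streak and depress its peak. Here the cells in and between the peaks are as well stained as the peripheral ones. The dip therefore reflects real spacing, and we will analyse the existing slides in the standard way.

1. We will outline each retina and lay a systematic grid over it, with a random start and a spacing that gives about 200 sites.

2. We will count cells within a frame of known area at each site and convert the counts to cells/mm². We will aim for a coefficient of error below 0.1 and add sites if necessary.

3. Where displaced amacrine cells cannot be told from ganglion cells, we will count both and state this. We will make no uniform deduction, since in reef fish they lie mostly outside the specialised regions.

4. We will resample both peaks at half the grid size, draw density contours and take the highest density in each retina as D.

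5. We will multiply lens radius in millimetres by 2.55 to obtain focal length f. The angle covered by one millimetre of retina is a = arctan(1/f), in degrees, and acuity is √D/(2a) cycles/degree.

6. We will compare the results with those for related wrasses, allowing for body size, and with cone maps or behavioural thresholds where available. Shallow reef fish typically have anatomical acuities of 4–27 cycles/degree, and behavioural values are usually lower than anatomical ones.

If the full counts bear out the pilot, we will report the two peaks as separate specialisations, giving their positions and densities alongside each fish's acuity.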